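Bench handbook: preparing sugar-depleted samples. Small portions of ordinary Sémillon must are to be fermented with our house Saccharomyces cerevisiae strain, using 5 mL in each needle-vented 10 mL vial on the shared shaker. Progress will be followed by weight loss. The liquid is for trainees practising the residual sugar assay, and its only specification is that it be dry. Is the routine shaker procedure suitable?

Shaking such vials can widen scatter and shift end products, with 3 mL fills giving excessive acetic acid and acetaldehyde despite normal mean CO2 curves. Strain comparisons therefore start with static 5 mL, checked beside shaken vials for scatter and concentrations because labs' findings differ. This job requires only dryness, so shaking is fine.

1. Inoculate and shake as usual, since standing vials would take longer.
2. Weigh daily, because a plateau shows that fermentation has stopped.
3. Measure residual sugar to confirm the one specification, then hand out the dry samples.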